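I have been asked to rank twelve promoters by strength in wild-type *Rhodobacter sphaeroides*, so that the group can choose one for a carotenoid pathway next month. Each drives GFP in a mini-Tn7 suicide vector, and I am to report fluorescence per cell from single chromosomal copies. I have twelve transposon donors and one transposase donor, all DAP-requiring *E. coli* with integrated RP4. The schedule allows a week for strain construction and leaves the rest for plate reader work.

Each fluorescence value comes from a clone in which the transposon arrived while enough transposase was present to insert it. In this host, mixing just two donors with the recipient can give no such clones, leaving me nothing to rank.

So I will include a DAP-requiring pEVS104 helper strain from the start. It improves recovery despite the donors' own RP4, though nobody knows why. With washed cultures at OD600 3, I will mix 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. I will pellet, mate on DAP agar at 30°C for four hours or overnight, and plate everything on selective Sistrom's medium without DAP.

Today I will also start introducing a pBBR1 plasmid constitutively expressing tnsABCD. Mating into that recipient, grown under selection, should raise yields substantially, probably because transient expression is limiting. The evidence is thin, so I will compare resistant CFU per viable recipient by both routes.

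Before ranking anything, I will cure that plasmid by a day of unselected growth, patch twenty colonies per construct for marker loss, and verify the junctions by PCR.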